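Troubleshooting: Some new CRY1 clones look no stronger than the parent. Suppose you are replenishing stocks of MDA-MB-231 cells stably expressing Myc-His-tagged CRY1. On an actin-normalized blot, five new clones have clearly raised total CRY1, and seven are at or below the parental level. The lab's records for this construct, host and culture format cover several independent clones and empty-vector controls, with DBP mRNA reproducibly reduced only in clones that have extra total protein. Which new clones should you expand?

Expand the five with raised total CRY1.

Selecting on abundance becomes a problem when clones repress their targets without gaining protein. That can happen with tagged CRY1 in MDA-MB-231 cells, where the total can fall below the parental level despite plentiful CRY1 mRNA. When nobody knows how protein and repression are related in a given system, low clones deserve a look at their targets before disposal.

Your records already supply that relationship. They cover the same construct, host and growth conditions, include independent clones and empty-vector controls, and show DBP falling only when there is extra protein. Abundance is therefore a usable guide for this batch, and the seven weaker clones need no further testing.

1. Rank the five clones by total CRY1 relative to actin, using the blot you have.
2. Expand as many as you need to restore the stocks, keeping each clone separate.
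3. Freeze early-passage vials, and record each clone's fold increase over the parent.
4. Discard the other seven and return the selected lines to routine use.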